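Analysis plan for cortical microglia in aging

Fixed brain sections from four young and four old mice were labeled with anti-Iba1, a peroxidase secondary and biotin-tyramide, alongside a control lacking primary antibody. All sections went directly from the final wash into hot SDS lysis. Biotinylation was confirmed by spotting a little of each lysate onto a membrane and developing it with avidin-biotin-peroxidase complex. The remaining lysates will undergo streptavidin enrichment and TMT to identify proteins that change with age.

All eight animals will enter a standard two-group analysis.

A labeling check needs attention when avidin complex and chromogen are applied to sections that will themselves be extracted. In that case, sections developed with Deep Space Black would be retained, lysed in hot SDS and compared with unstained replicates for any consistent shift. Here, avidin touched only the drops on the membrane. Nothing destined for the beads has met avidin or precipitate, so there is no staining effect to assess and no covariate to add.

We will equalize protein input, reduce and alkylate, and capture on streptavidin beads at 2% SDS. After washing and digestion on the beads, each animal will receive a randomized TMT channel. The control lacking primary antibody will have its own channel and will be used to identify background binding.

Routine quality control will cover total signal, principal component analysis and a clustered heatmap. Normalized log abundances will then be compared by age, with the mouse as the experimental unit. We will report fold changes, confidence intervals and Benjamini-Hochberg adjusted p-values.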